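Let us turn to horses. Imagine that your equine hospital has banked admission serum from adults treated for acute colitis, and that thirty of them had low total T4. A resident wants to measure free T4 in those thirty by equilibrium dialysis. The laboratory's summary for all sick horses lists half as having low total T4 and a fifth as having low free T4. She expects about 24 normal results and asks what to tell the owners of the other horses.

A quick answer would overestimate the normal results and might label the remaining horses hypothyroid. Her 80% describes all sick horses, including those whose total T4 never fell. Her thirty were chosen because theirs did.

So first, ask the laboratory for results from sick euthyroid horses with low total T4. Failing that, take the fraction with low free T4, divide by the fraction with low total T4, and subtract from one. One minus 0.2 over 0.5 is 0.6, or eighteen horses. You are assuming that the summary describes euthyroid animals, that low free T4 comes only with low total T4, and that high values are rare. Ask whether those things hold.

Second, be cautious about any single figure. In the equivalent group of dogs, you must allow for anything from about forty percent normal to almost all. The evidence is thin, laboratories get conflicting answers, and nobody has isolated why. Even that wide range may not hold in horses, so pilot your own sera. Match the kit, reference interval and illness severity to any data you borrow, and stay with one laboratory and one thaw. Measurement conditions can move the answer a long way.

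Third, tell the owners that low values during illness do not establish hypothyroidism. Sample again after recovery. For acutely ill dogs, that means two to four weeks after discharge, but you will need to verify the timing for horses. Then calculate your proportion from confirmed euthyroid animals, one admission sample each, with an exact binomial interval.

Fourth, multiply the lower reference limit by the coefficient of variation there. Anything that misses the limit by less is borderline.

And if you also try chemiluminescence, use the same aliquot and report classification agreement alongside Bland-Altman limits. Methods can agree on average while disagreeing about individuals, and dialysis is not automatically right.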